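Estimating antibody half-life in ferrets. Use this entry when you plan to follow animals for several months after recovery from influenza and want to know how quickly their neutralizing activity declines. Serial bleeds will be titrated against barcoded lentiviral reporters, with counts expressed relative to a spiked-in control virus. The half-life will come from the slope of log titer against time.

1. Start with an RdPro-enveloped control. VSV-G is customary, but sera from influenza-infected ferrets reportedly inhibit it and spare RdPro. A suppressed control lowers calculated titers, and suppression that varies between bleeds also distorts the slope.

2. Test the control before running the time course, because the evidence favoring RdPro is limited. On one plate, titrate an early, a middle and a late serum against it in duplicate, from your highest working concentration, alongside no-serum wells.

3. Use fully prepared samples for that plate. Whether heating and receptor-destroying enzyme lessen the inhibition, leave it intact or create it is unknown.

4. Accept only curves that remain near the no-serum level. If they drop, try the other envelope. If both drop, check cell viability and normalize to neither, since neither gives a steady denominator.

5. Repeat the plate whenever serum source or treatment changes, because the earlier result may not carry over.

6. Run every bleed with the accepted control, at about 1% of no-serum viral DNA. Fit ln(titer) against time over the declining phase, and report the half-life as −ln(2)/slope.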